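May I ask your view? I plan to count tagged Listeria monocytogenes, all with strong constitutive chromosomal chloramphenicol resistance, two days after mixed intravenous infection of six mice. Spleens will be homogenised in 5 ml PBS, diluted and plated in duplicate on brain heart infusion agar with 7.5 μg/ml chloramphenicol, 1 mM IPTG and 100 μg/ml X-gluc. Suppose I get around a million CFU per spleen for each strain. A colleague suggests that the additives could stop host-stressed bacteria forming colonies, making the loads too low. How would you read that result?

I'd take it at face value, as roughly a million culturable bacteria of each strain per spleen. I did wonder about the additives, but when I go through them, I can't see any of them costing you much.

Chloramphenicol is the only serious candidate, since stressed cells need to make protein to recover. But your resistance is strong, constitutive and chromosomal, so the bacteria leave the spleen already protected, with no induction lag. And 7.5 μg/ml is an ordinary selective concentration for resistant Listeria. IPTG at 1 mM is a routine, essentially harmless inducer, and X-gluc at 100 μg/ml is just a colour substrate at a normal working level.

Then how injured would the cells be? At two days, Listeria in the spleen is generally still multiplying, and you're moving it through PBS onto rich agar, which is gentle treatment. To change the picture, the plates would have to lose most of the cells, and nothing here suggests that. I'd keep the medium and report the loads as counted.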